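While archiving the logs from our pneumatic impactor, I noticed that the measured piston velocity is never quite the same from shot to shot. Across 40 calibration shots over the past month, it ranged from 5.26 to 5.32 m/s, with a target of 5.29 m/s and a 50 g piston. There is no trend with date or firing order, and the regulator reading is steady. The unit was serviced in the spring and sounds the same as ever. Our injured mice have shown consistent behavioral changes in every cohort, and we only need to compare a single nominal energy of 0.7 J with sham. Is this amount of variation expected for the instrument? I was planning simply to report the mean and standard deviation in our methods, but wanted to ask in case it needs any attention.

Yes, that amount of variation is expected, and nothing needs attention. Your whole range is within about 0.6% of the target. With a 50 g piston, it corresponds to 0.692 to 0.708 J, or about 1% either side of nominal. Small differences in seal friction, valve timing and sensor readings readily account for that, and it is negligible beside the variation from head positioning and the animals themselves.

Reporting the mean and standard deviation is exactly right. Include the piston mass, the number of calibration shots and the range, and state that 0.7 J is the piston's kinetic energy calculated from measured velocity. Keep the 40 shots as your reference for future checks, and carry on with your usual settings.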